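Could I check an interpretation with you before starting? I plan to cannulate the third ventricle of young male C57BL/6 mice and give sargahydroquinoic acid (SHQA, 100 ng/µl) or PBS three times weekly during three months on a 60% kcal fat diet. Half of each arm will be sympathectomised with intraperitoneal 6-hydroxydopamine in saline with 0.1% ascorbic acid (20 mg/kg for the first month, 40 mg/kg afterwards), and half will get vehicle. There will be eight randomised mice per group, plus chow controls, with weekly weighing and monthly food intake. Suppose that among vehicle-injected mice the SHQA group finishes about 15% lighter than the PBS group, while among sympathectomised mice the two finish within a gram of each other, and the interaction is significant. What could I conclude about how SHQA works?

The first thing I would examine is where the two sympathectomised groups finish. If 6-hydroxydopamine made the mice ill or kept them lean, SHQA would have little excess weight to remove, and you could get an interaction from a floor effect. However, it would have to eliminate much of the diet-induced gain. Given intraperitoneally after the neonatal period, it largely stays out of the brain, so you shouldn't see the profound loss of feeding caused by central lesions. Brief dips after injection are plausible, but peripheral denervation also reduces thermogenesis and lipolysis, and these mice should still become obese on 60% fat. Your sympathectomised PBS group, chow controls and intake records will show this directly.

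Incomplete denervation or nerve regrowth is a smaller concern. Repeated dosing counters it, and surviving nerves would tend to preserve the SHQA effect, so they wouldn't explain its disappearance. Tyrosine hydroxylase staining of fat at the end would document the lesion.

With both sympathectomised groups finishing heavy, as I expect, you could reasonably conclude that centrally delivered SHQA needs intact peripheral sympathetic nerves for most of its effect on weight gain. That supports action in the brain relayed through sympathetic outflow. If intake is similar, increased energy expenditure is the likeliest route. Because the lesion is body-wide, identifying brown fat or another tissue as the effector would take local denervation, and showing that SHQA actually raises sympathetic activity would take a measure such as noradrenaline turnover.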